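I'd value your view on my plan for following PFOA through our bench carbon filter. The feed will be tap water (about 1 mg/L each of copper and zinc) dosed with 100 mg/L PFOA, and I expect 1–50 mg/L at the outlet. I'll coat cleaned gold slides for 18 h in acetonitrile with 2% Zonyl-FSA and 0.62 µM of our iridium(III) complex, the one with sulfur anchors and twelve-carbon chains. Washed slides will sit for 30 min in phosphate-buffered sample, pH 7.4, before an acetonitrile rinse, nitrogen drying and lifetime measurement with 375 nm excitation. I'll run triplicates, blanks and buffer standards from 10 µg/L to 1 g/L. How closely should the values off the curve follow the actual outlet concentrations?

Your curve will be built in clean buffer, so it assumes that PFOA is the only thing in a sample that leaves a lasting change in the iridium's surroundings. The question is whether filtered tap water shares that property.

Copper and zinc are the obvious differences. Each is about 15 µM, against roughly 2.4 to 120 µM PFOA at your outlet, so concentration alone doesn't dismiss them. However, zinc has no ready route to quenching by electron or energy transfer. Copper can quench, but at pH 7.4 phosphate and carbonate leave little of it free, and you read the slide after rinsing and drying. It would have to remain beside a substantial fraction of the iridium centres to matter. The surfactant's carboxylates might retain a little, but the complex is coordinatively saturated, and I would expect a small effect.

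Other amphiphiles, such as fatty acids, could also enter or disturb the coating. However, a fluorinated layer favours perfluoroalkyl chains over hydrocarbon ones, and tap water contains little surfactant, especially after passing through carbon. Such interference would concern me at environmental trace levels, but your PFOA is present at milligrams per litre. Any PFOA or Zonyl removed by the acetonitrile rinse should be removed similarly from the standards, provided you keep the timing consistent, and lifetime is fairly insensitive to how much dye each slide carries.

I would expect your values to follow the actual outlet concentrations over 1–50 mg/L, without a major bias from the metals, and to show breakthrough clearly. Because the curve spans five decades, small lifetime errors will become appreciable concentration errors, so expect to resolve severalfold changes more confidently than differences of 10%, particularly near 1 mg/L. Put several standards within your working range, match their final buffer strength to the samples, and correct for the dilution on buffering.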